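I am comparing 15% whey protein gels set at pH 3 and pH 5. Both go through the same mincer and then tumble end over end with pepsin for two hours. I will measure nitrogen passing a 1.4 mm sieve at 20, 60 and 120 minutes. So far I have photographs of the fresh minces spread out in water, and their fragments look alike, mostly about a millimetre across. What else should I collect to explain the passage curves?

You most need pictures of the digest as the sieve meets it. The pH 3 mince is sticky and can tumble as clumps that are retained, while equally fine pH 5 mince passes. Fresh particles spread in water cannot reveal this.

1. Allocate one imaging tube and one sieving tube per replicate and time.
2. Ease the first into a wide dish and photograph at once, without diluting, staining, rinsing or brushing. Tilt it to identify pieces that move together.
3. Disable watershed splitting, size whole clumps as d = 2√(area/π), and report the area fraction above 1.4 mm.
4. Disperse that material and photograph again. A fall in area-weighted median diameter beyond replicate scatter, and beyond that of a nonsticky gel, suggests clumping.
5. Sieve the second tube, photographing the residue before a minimal, fixed rinse. Passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.

Track pH and free amino groups too, since late passage could reflect either separating clumps or proteolysis. The clumping explanation rests mainly on visual observation, so pilot these steps.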